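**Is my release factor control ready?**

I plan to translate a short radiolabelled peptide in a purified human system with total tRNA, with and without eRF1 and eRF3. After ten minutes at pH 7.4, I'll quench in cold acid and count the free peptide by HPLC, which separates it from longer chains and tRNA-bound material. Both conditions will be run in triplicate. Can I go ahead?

**Best answer**

People will ask about peptidyl-tRNA hydrolysing during workup, but cold acid preserves that bond.

Omission tests do go wrong when a backup process feeds the same signal. Nerves lacking their lidocaine-sensing channels still secrete peptide at high doses, by another route. Similarly, hours of translation without release factors can leave luciferase activity nearly intact, apparently through readthrough, with longer, RNase-resistant products revealing the dependence. That isn't seen everywhere, so luciferase users should check their own gels.

For readthrough to fool you, though, its products must be counted as normal ones. You measure release of the correct peptide directly, and any extended chain falls outside your peak.

Go ahead. Count that peak in both conditions, subtract the factor-free value, and report the difference as factor-dependent release.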